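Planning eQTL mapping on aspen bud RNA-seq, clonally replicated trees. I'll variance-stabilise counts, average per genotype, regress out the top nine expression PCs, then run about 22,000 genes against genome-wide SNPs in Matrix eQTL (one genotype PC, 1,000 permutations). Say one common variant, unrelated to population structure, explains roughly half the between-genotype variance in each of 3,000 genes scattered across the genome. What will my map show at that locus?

I first want to know how large this signal looks to the PCA. If genes have similar variances, half the variance in 3,000 of 22,000 genes is roughly 7% of the total, all along one direction, the variant's genotype. To escape correction, it would need about nine stronger axes ahead of it, together explaining over 60% of the variance. That seems unlikely.

Would the PCs remove only part of it? Each affected gene correlates with genotype at about 0.7 in magnitude, and combining thousands averages away their independent noise. One PC, or a mixture of several, should therefore reproduce genotype almost exactly. Regressing these out removes nearly all the effect, and neither the genotype PC nor the permutations will reveal the loss.

So I expect the map to show little or nothing at that locus, with perhaps a few residual associations instead of a 3,000-gene hotspot. Even the variant's own cis effect could vanish. I would also map without expression PCs, keeping structure and known batch covariates, and run each PC as a trait against the SNPs. A strong peak for a PC would identify the locus. I would then omit the associated PCs, or regress the variant out of them before using them as covariates, which should restore the hotspot.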